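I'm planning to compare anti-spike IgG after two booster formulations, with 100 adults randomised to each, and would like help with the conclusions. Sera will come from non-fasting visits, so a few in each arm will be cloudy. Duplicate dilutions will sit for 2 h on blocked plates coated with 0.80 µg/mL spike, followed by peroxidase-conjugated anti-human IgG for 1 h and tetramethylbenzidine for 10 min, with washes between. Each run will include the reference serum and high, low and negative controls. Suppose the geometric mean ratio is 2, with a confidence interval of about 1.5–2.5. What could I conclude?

The cloudy sera make me wonder whether fat, or haemoglobin from any haemolysed samples, could disturb binding or colour development. Serum for post-booster IgG is usually diluted hundreds to thousands of times, so even 10 mg/mL triglyceride falls to roughly 0.1 mg/mL or less. Washes then remove nearly all lipid and haemoglobin before the substrate arrives. If five samples in one arm read twofold wrong, its geometric mean would shift only about 3.5%, against the 100% difference observed. Having a few in each arm shrinks that further.

I also wonder about saturation, since each well receives only about 80 ng of spike, assuming 100 µL. Strong sera could plateau, but reading dilutions within the reference curve handles that, and any remaining ceiling would tend to understate the difference.

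I would conclude that the higher-responding formulation produces about twice the geometric mean anti-spike binding IgG at the sampled time, with the data compatible with roughly 1.5 to 2.5 times. Randomisation supports attributing this to the formulation, and the cloudy sera can stay in. The result doesn't by itself establish twice the neutralisation, protection or durability.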